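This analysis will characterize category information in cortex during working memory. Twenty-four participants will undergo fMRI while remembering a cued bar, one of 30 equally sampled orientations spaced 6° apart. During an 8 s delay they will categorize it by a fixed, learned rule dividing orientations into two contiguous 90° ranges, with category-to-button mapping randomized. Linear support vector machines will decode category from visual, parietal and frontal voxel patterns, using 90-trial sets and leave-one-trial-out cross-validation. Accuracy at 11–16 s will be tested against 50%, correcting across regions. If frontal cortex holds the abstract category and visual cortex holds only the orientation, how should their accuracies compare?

The tempting expectation is that frontal cortex will decode above chance while visual cortex sits at 50%. However, category here is a fixed function of orientation. Neighbouring orientations evoke similar visual patterns, and the two contiguous 90° ranges occupy opposite halves of the circular orientation space. A linear classifier can separate those halves with no category representation present, making errors mostly near the boundaries. Leaving out one trial does not prevent this, because the training set still contains that orientation and its neighbours. Randomizing buttons removes the motor confound but leaves this one intact.

The effect is likely to be as large as the signal being sought. Remembered orientation is usually readily decoded from visual cortex, whereas frontal voxel patterns tend to be weak. As a rough estimate, visual accuracy could reach 60–70%, against 55–60% frontally. Leaving out single trials also slightly unbalances the classes and allows dependence within runs, but that is a secondary issue, handled by balanced leave-one-run-out folds.

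Visual cortex should therefore decode category above chance, and will probably match or exceed frontal cortex even if the hypothesis is exactly right. Neither the test against 50% nor the regional ranking identifies abstract coding. Within each region, compare accuracy for the learned boundary with accuracy for control boundaries, particularly one rotated by about 45°, counterbalancing the learned boundary across participants to offset cardinal biases. A pure orientation code predicts similar accuracy for both, while a category code predicts an advantage for the learned boundary. That advantage is the quantity to compare across regions.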